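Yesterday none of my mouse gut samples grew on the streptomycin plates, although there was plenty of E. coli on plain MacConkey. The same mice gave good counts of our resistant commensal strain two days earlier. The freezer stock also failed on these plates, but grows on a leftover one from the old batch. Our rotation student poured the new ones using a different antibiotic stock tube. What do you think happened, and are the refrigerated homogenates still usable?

The new plates are almost certainly at fault, since your freezer stock grows on the old batch. The homogenates should still be usable, so replate them today.

1. Most likely, the tube held a different antibiotic, perhaps spectinomycin, to which streptomycin resistance usually gives no protection. Check the label and preparation record with the student.
2. The streptomycin could be far too concentrated. Check the calculation against your recipe, typically 100 µg/mL, although rpsL mutants usually tolerate even a tenfold excess.
3. Less likely, the base medium was made incorrectly. Suspect this if plates with fresh antibiotic also fail.

Pour a new batch with freshly made, filter-sterilized streptomycin, added once the agar has cooled to about 50°C. Streak your stock and a sensitive E. coli as controls alongside the samples, using any spare old plates too.

E. coli counts generally hold up reasonably well for a day or two at 4°C. Vortex thoroughly, plate an extra dilution on either side, and record the delay. Repeat the plain MacConkey counts as well, because comparing them with yesterday's will show how much storage has changed things.

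Keep yesterday's MacConkey plates as your fallback. Patch 50 to 100 colonies per sample onto good streptomycin plates and multiply the resistant fraction by the original count.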